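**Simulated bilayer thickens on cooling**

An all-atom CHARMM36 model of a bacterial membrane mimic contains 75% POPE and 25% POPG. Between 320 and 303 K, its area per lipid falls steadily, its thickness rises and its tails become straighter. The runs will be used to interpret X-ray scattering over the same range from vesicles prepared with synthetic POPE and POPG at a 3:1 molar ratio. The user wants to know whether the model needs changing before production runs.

Keep the composition. Fluid bilayers normally become thicker and more ordered as they cool.

The lipid list would be suspect if these two species stood in for a natural extract. Keeping only an extract's dominant chains removes variety in length and kink position, and can inflate saturation. Both changes can make a model too ordered, especially in the cold. The remedy there is to preserve the saturated fraction, using a lipid with no saturated chain if necessary, and to replace native 18:1 Δ11 with Δ9, whose more central kink loosens packing. Results for that remedy vary between labs, so it needs checking against a full-composition simulation.

These vesicles, however, were made from the same two synthetic lipids as the model, in the same ratio. No chains have been lost, and 50% saturation is correct. Proceed as usual.

1. Confirm that both leaflets have the 3:1 ratio, that the system is neutral and well hydrated, and that the salt matches the buffer.
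2. Use semi-isotropic pressure coupling and the recommended CHARMM36 cutoffs.
3. Run independent replicates at each experimental temperature, discarding the period during which area and thickness drift.
4. Divide the lateral box area by the number of lipids in one leaflet to obtain area per lipid. Calculate thickness and tail order from the same frames, and estimate uncertainties from the replicates.
5. Plot each quantity against temperature. Smooth, nearly linear trends are consistent with ordinary cooling of a fluid membrane.
6. Calculate X-ray form factors from the electron density profiles and compare them with the measurements.

If the curves agree within uncertainty, report the thickening as the mixture's thermal response. If they disagree, examine sampling, sample quality and the force field while keeping the known composition fixed.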